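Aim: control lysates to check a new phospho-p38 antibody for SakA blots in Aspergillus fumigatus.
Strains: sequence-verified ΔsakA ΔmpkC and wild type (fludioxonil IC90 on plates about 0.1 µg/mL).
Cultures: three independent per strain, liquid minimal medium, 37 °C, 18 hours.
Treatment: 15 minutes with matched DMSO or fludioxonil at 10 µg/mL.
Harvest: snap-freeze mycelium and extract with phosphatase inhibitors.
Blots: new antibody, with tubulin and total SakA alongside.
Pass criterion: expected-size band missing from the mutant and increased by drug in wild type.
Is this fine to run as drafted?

Fludioxonil at 10 µg/mL is a hundred times the plate IC90, which makes me ask whether a stronger band could simply reflect dying mycelium. But the plate figure describes growth inhibition over days, whereas this is a fifteen-minute pulse on established biomass. The drug acts by driving the HOG pathway, so a large, brief dose suits a positive control. Even if general stress contributed, the product would still be phosphorylated SakA, which is all these lysates need to supply.

What else could give a band that rises with drug and disappears in the mutant? Solvent and handling are shared with the DMSO cultures. Uneven loading would show in tubulin, and an antibody that ignored phosphorylation would track total SakA instead of rising relative to it. An unrelated kinase, such as MpkA or MpkB, should persist in the mutant. MpkC is the real alternative, since it is similar in size and shares the TGY activation motif. The double deletion cannot apportion signal between the two, but it gives a clean negative, whereas residual MpkC in a single mutant could make a good antibody look nonspecific. Recognition of that paralogue is expected of a phospho-p38 reagent, and SakA is generally the dominant species in mycelium. It would matter for a claim separating the two kinases, which is beyond this aim.

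If no band appeared, I would wonder about lost phosphate, absent protein or failed induction. Snap-freezing and phosphatase inhibitors guard against the first, and total SakA would reveal the second. The wild type is demonstrably sensitive, and the dose leaves a wide margin for liquid culture, so failed induction is unlikely. Harvest stress might raise the baseline, but it affects both treatments, and three independent cultures will show whether the increase is reproducible. A blank or unchanging result would therefore point mainly to the antibody.

The pass criterion answers the practical question being asked, and I see nothing that warrants another strain or a pilot. Run it as drafted.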